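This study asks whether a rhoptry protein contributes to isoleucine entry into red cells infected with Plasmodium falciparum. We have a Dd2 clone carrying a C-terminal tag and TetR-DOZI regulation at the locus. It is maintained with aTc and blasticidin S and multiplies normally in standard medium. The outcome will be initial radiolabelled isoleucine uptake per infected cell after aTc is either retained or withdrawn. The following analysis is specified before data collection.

Uptake values from such a clone reflect both its construction and the withdrawal of aTc. Tagging, selection and incompletely restored translation can depress transport even on aTc, while rich medium keeps growth normal. A within-clone ratio cancels any shared deficit. How often this happens is unknown, so we will check directly against unmodified Dd2.

After about four weeks without blasticidin S, we will assay stage-matched clone and parent, each with and without aTc. With P denoting absolute uptake, we will estimate B = P(clone, +aTc)/P(Dd2, +aTc) before W = P(clone, −aTc)/P(clone, +aTc). Provided Dd2 is unaffected by aTc, B × W estimates the proportion of normal uptake retained. All three will carry confidence intervals.

The +aTc arm will count as normal only if B is close to one. Low B with W near one will be reported as impairment in both arms, and will prompt independent clones, a tag-only control, aTc titration and native-protein blots. Any flat withdrawal result will lead to a knockout and a check of paralogue expression.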